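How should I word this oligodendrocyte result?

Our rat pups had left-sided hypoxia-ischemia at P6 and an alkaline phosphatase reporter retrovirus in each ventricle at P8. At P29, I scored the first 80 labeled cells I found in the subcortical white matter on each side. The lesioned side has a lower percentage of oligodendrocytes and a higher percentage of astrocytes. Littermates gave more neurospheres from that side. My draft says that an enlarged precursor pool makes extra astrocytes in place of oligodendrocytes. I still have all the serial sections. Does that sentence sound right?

**Best answer:** You need the total number of labeled cells before you can say that. Stopping at 80 made the sides look equally populated, and the lesioned side probably holds fewer.

Neurospheres are a poor guide here. They can increase because rare, resistant stem cells expand. A conventional retrovirus mostly marks the far more numerous dividing progenitors, and at P8 those are likely to be depleted by the insult.

Go back to the sections and count every labeled white matter cell in a systematic sample, using the same sampling fraction on both sides. For each rat, divide the lesioned total by the opposite total and call this R. Score astrocytes and oligodendrocytes with markers such as GFAP and GST-pi, leaving weak or unstained cells in their own categories because they may not have matured. Then calculate, for each fate:

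Ratio of cell numbers = R × (lesioned fraction / opposite fraction).

Suppose the astrocyte share tripled. You could write "extra labeled astrocytes" only if R exceeded one third. Meanwhile, any R below one makes the oligodendrocyte loss larger than the percentages imply. Publish both numbers and shares.

"In place of" needs further support, since selective death can alter the mixture without any cell changing fate. In a new cohort, count dividing subventricular cells at P8, measure R at P10, and stain for apoptosis after injection. A ratio already low at P10 points to fewer founders or very early death. A later decline points to reduced survival or expansion. Include hypoxia-only animals to test your contralateral baseline, and collect roughly 1/R times as much lesioned tissue if you want equal numbers to classify.

Don't borrow a value for R. The deficit has only been characterized in a few animals under narrow conditions, and your slides can tell you its size.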